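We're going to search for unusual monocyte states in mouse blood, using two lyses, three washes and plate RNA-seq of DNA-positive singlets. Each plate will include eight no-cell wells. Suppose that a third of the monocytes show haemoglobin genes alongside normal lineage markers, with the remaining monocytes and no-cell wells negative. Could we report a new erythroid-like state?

Most people would suspect ambient RNA, but your clean blanks argue against it. My concern is assigning a whole event's signal to one source, since sources that coincide get summed. At overactive fly synapses, what seems to be one large packet of transmitter is probably several released together.

Your event needs only one nucleus to qualify. A monocyte plus a small reticulocyte, which lacks one, could produce exactly the mixed profile that you'd be calling new.

So that result wouldn't establish a state. Although data are sparse, around 40% of passing leukocyte wells can carry globin after this preparation, probably from co-sorted red cells. Score wells by their average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and look for tiers in which all four rise together. Keep adequately sequenced monocytes labelled as monocytes, adjust for tier as a covariate, and pursue states that also appear in globin-free wells.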